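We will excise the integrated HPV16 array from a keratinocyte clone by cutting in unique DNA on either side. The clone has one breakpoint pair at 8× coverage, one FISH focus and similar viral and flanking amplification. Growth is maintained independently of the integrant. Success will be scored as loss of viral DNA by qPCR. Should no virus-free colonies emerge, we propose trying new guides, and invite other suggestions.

Losing E6 and E7 might ordinarily kill the desired colonies, but these cells don't depend on the integrant.

However, a local change is being scored by a cell-wide readout. Any unmapped copies will keep that readout positive, and repeats with few boundaries are easily left off maps. A virus-only tandem array, probably overlooked because it has just two host junctions, could lie outside your cuts. You would then discard correct deletions and blame the guides.

One breakpoint pair, one focus and matching amplification do not place every copy between those cuts. Before redesigning, test colonies by PCR across the deletion, and partition the parent's copies. Use a non-cutter Southern blot to check for episomes, and a single-cutter blot to separate 7.9 kb head-to-tail units from junction bands. Classify about a hundred virus-positive fibers by fiber-FISH, including those lacking flanking signal. If both arrangements are present, score excision by loss of the mapped junctions.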